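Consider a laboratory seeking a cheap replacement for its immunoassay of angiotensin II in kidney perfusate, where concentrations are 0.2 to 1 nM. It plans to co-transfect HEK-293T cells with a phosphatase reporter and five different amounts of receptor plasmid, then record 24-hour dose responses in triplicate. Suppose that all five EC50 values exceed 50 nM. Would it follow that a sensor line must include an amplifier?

Agreement among several conditions is persuasive only about the thing that was varied. These five differ in average gene dose, but all retain the large differences between cells that come with transient delivery. Any distortion arising from those differences can persist through the entire series and pass for a limit of the design.

In this system, transient co-transfection can understate sensitivity by a factor of more than a hundred, probably through such differences in receptor expression. The factor is not a general constant, but it is large enough to conceal a sensor suited to the perfusate. The conclusion would therefore not follow.

The deciding measurement is the EC50 of cells with a stably integrated receptor. Introduce the receptor on a selectable Sleeping Beauty transposon and select for about ten days, confirming that untransfected cells die. Transfect the pool with reporter and assay from 1 pM to 10 µM, beside co-transfected cells. Require graded responses over 0.2 to 1 nM that exceed the vehicle mean by three standard deviations. If these are marginal, screen a few dozen clones, and amplify only if they too are inadequate.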